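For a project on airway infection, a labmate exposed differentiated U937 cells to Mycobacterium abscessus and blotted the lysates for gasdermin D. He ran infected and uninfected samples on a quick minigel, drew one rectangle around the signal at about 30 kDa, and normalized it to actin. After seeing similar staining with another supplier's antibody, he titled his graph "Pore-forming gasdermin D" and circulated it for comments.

The blot so far supports only the label "an approximately 30 kDa gasdermin D fragment." In THP-1 cells, mycobacteria can give rise to a pair of bands in this region, of which just the upper lines up with the pore-forming fragment. Changing antibodies does not settle the matter, because both bands can react again. Evidence for the pair is confined to that cell line, so he must find out what U937 cells do.

The essential addition is a lane of differentiated U937 cells treated with LPS and nigericin. He can start from the THP-1 conditions of 100 ng/mL LPS for four hours and 20 µM nigericin for 30 minutes, checking that they produce cleavage. He should then rerun everything together, far enough to separate species 1–2 kDa apart, with a light exposure.

Only the band that co-migrates with the control fragment belongs in his rectangle. An equally strong neighbor would have inflated his value twofold, and should be listed as unassigned because its activity is unknown. If one resolved band appears and it aligns, his original densitometry is adequate for measuring cleavage.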